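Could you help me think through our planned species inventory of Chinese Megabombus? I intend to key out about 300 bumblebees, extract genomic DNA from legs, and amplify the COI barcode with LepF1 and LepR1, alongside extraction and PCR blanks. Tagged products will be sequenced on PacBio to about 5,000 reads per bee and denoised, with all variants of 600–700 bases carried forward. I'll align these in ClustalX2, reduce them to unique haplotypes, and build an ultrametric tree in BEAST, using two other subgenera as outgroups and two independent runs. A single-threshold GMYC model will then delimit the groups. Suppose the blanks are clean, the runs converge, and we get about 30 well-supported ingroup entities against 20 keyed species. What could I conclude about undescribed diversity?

I picture a mitochondrial COI molecule leaving the leg alongside nuclear DNA, which in bumblebees can carry old COI copies, or numts. It starts out far more abundant, but each PCR cycle copies whatever fits the primers. At 5,000 reads, a numt making up just 1% of the product appears about 50 times. Denoising keeps it as a real sequence, its length can pass, and the blanks stay clean.

Once reduced to unique haplotypes, it counts as much as the true barcode. A diverged copy can then form a well-supported ingroup branch that GMYC calls a species. Only a few such copies, recurring across species, could supply all ten extras, so retaining every variant makes this a serious risk. GMYC could also split geographically structured populations, adding several more.

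I couldn't conclude that there are ten undescribed species, and I think inflation is likelier. I would first map entities back to bees, since one bee appearing in several exposes the problem. Then I'd retain one credible mitochondrial haplotype per bee, usually the dominant one, checking for stops and frameshifts while remembering that young numts can lack both. Extra groups surviving a rerun would be candidates for morphological and nuclear testing.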